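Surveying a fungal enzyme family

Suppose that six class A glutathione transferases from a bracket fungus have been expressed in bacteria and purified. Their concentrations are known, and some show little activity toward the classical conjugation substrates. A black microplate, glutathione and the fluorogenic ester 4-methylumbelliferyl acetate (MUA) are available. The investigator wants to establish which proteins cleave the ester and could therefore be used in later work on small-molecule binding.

The survey requires two independent activity tests per protein. Fungal class A enzymes can cleave MUA slowly without glutathione. Adding it accelerates some isoforms but makes others undetectable, so treating glutathione-free wells as negative controls discards usable enzymes.

Prepare 200 µL reactions containing 2 µM enzyme and 200 µM MUA in 30 mM Tris-HCl, pH 8.0, both with and without 5 mM glutathione. Each condition needs its own enzyme-free blank, since glutathione itself cleaves MUA. Record fluorescence every minute for an hour, exciting at 355 nm and detecting at 460 nm. Unaided turnover takes minutes to tens of minutes per cycle, so nanomolar enzyme may show nothing.

A protein is active if its initial slope clearly exceeds the corresponding blank in either condition. Confirm that product exceeds the enzyme concentration and that a mock purification is inactive. Inhibition of the glutathione-free reaction can then report ligand binding.

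Suppressed isoforms are good candidates, because MUA probably occupies a ligand site overlapping their glutathione site. This overlap is inferred from kinetics in few fungi, so titrate glutathione for each new enzyme.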